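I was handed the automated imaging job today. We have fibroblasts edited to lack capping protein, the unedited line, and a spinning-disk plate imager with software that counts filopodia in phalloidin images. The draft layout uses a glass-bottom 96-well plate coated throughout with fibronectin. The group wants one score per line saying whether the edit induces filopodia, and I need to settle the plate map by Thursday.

All those wells would repeat one adhesive condition. Fibronectin can leave these knockouts packed with stress fibers and large adhesions while hiding filopodia they would make on a less adhesive floor. More replicates would only make me more confident in a misleading score.

So I will divide the plate into uncoated, poly-L-lysine and fibronectin wells. Each group gets sparsely seeded parental cells and two independent knockout clones, since coating changes normal cells too. Serum stays the same everywhere, because its proteins stick to glass and improve attachment.

The plate washer worries me, as it could strip off the loosely attached cells I most need. I will fix and rinse gently by hand, then collect stacks to catch raised filopodia. The software may also count retraction fibers, so I need movies from a few live wells.

Each clone will get three scores, one per surface, each being its mean count minus the matching parental mean. I have no dependable effect size to expect, so I will inspect all three before calling any clone negative.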